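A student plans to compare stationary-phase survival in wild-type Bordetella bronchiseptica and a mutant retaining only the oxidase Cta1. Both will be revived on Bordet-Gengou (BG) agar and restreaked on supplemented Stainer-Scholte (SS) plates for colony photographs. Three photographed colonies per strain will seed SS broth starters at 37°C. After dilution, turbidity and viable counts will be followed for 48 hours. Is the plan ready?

The familiar objection, that dead cells still scatter light, is met by the viable counts.

A subtler question arises whenever an organism is revived in one environment and assessed in another. Its earlier physiology can persist and be mistaken for an inherent weakness. The Cta1-only strain illustrates this sharply, since colonies moved directly from BG into SS broth fail to grow, although the oxidase is sufficient. The cause has not been identified.

That failure requires BG to be the last medium before the broth. Tracing the student's inoculum shows that it comes from the photographed colonies, which grow on SS agar. Such colonies grow in broth at roughly the wild-type rate, and both strains will share the same history.

The plan can run unchanged. Shake the starters, dilute each to an OD600 of 0.1, and begin sampling, expecting stationary phase at about 12 to 18 hours.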